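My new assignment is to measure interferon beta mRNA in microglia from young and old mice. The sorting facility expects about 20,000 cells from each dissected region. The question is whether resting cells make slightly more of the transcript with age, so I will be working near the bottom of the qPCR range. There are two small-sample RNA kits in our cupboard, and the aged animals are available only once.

The interferon beta gene has no introns, so any surviving genomic copy will count as transcript. That makes DNA removal my main concern.

It is tempting to trust whichever kit includes an enzyme. Yet RNAqueous Micro's DNase can be insufficient, with some DNA outlasting another round, while the gDNA Eliminator column in RNeasy Plus Micro clears almost everything from small samples. I will start with RNeasy. That ranking has only slim support from fish embryos, so I will rehearse on spare microglia.

I need roughly five extractions including the column and five omitting it, each split so that half receives Heat&Run DNase. I will leave out reverse transcription and amplify 2 ng per reaction, including no-template wells. A negative reference gene could hide residue, even with primers that recognize genomic DNA, so I will also target the abundant mouse B1 repeat.

For each assay, 2^(Cq untreated − Cq treated) estimates the fraction left. If the reference gene appears, I must add the digest and check again. If B1 alone appears weakly, digestion is optional.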